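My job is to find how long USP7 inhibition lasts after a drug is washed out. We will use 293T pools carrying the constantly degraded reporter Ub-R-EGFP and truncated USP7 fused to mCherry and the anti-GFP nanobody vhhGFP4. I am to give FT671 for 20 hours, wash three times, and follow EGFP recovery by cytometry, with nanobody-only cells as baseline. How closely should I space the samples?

Spacing depends on how far the signal can travel, and my baseline removes an entire protein, whereas the drug removes only its activity. Anything the protein does just by being there will be counted as function. Fly geneticists meet this with gene-silencing hairpins: even one with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery, and hairpin-free controls miss it.

My targetless hairpin is inhibited USP7, still clamped to the reporter. On vhhGFP4, dead enzyme is known to preserve nearly as much EGFP as active enzyme, well above nanobody alone, perhaps by shielding it. I would get an almost flat time course and might call it instant recovery.

So I will first loosen the tether with R35Q, which restores dependence on catalysis while keeping useful recruitment. I will compare active, dead and enzyme-free versions at matched mCherry, confirm that FT671 lowers EGFP, and choose my intervals from a pilot washout in the R35Q pools.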